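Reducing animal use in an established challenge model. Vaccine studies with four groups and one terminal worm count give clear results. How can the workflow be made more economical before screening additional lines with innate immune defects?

The biggest saving is to test several lines together against shared wild-type controls. Three lines then need eight groups instead of twelve. Keep vaccinated and unvaccinated groups for every line that tolerates infection, because an innate defect can alter baseline worm burden.

1. Calculate group sizes from your existing counts. Power for the smallest loss of protection worth pursuing, and test the genotype by vaccination interaction, usually with a negative binomial model. Make the shared groups slightly larger.
2. If the infection becomes patent, add faecal egg counts two or three times weekly for kinetics without extra cohorts. Keep the terminal count, since egg output also reflects fecundity.
3. Bank serum, draining nodes and fixed tissue from every animal, so hits can be explored without another challenge.
4. Use both sexes and wild-type littermates, randomise within litters and count blind. Share controls only where background and microbiota are comparable.
5. Set stopping rules beforehand, dropping lines that clearly remain protected and independently confirming hits.
6. If you use H. polygyrus, first pilot monocyte or macrophage defects in a few mice with humane endpoints, since unvaccinated Ccr2 knockouts can die with intestinal bleeding as larvae emerge around days 7 to 9. If that happens, record survival and compare vaccinated mutants with vaccinated wild types, keeping unvaccinated wild types as challenge controls.

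If lines become available at different times, run small blocks with concurrent controls and include block in the analysis. Historical controls are a poor substitute because larval infectivity varies. For a large panel, you could screen vaccinated animals first and run all four groups only for hits, accepting that naturally resistant lines could hide a vaccine defect.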